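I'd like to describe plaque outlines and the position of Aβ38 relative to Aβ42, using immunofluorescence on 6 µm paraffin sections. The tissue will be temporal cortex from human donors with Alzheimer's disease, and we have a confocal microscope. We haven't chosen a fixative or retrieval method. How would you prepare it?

Reading fine structure after aggressive unmasking raises the question of whether the structure can take it, since poorly anchored material may move or disappear. In APP knock-in mice, paraformaldehyde followed by formic acid can blur plaques and hide Aβ38, perhaps because those fast-forming deposits are weakly fixed. That is why Bouin's or Davidson's fluid is preferred for them.

The problem requires susceptible plaques, though, and yours are human, which tolerate this treatment. Use the conventional method. Fix in 4% paraformaldehyde or neutral buffered formalin, embed in paraffin, and give dewaxed sections a few minutes in concentrated formic acid. Then rinse, double-label Aβ38 and Aβ42 with your normal staining controls, and describe the plaques as you see them.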